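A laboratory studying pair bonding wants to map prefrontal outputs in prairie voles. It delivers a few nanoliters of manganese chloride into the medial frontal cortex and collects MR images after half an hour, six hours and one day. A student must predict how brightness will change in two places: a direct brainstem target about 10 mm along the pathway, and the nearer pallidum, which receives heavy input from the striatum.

**1. Must the brainstem target brighten last?**

No. Dividing 10 mm by roughly 5 mm/h gives arrival in two hours, well before either delayed scan.

**2. What should each region do overnight?**

Signal follows supply minus clearance. The brainstem target should fade as the cortical deposit empties, while the pallidum may keep gaining from the loaded striatum.

**3. How should the student check?**

These expectations rest on limited mouse evidence, so pilot the timing in voles. Confirm that the deposit fades, then compare 100 × (S(t)/S(30 min) − 1) at both delays, where S is normalized regional intensity.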